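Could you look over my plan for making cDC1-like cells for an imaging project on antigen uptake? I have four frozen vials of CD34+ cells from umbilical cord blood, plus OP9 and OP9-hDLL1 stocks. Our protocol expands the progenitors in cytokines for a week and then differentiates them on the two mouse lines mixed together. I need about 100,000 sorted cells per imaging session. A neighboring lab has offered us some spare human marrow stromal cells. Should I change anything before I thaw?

Keep your protocol. Expansion in cytokines followed by OP9 coculture can disappoint when the progenitors come from non-mobilized adult blood. Those cells may fail to multiply without feeders and grow poorly on OP9 alone, so they can benefit from direct plating on irradiated human marrow stromal cells mixed 3:1 with OP9-hDLL1. Yours come from cord blood, a source for which the two-stage approach was developed. You have no need for the extra feeder.

1. Thaw one vial, count viable cells and confirm CD34 purity.
2. Expand the cells for the week, using your protocol's medium, cytokine doses and density. Count them again and record the fold increase.
3. Prepare the OP9 and OP9-hDLL1 layer a day before transfer, at your usual ratio. The DLL1 provides the Notch signal that favors cDC1 differentiation.
4. Move the expanded cells onto the feeders in your differentiation medium, and feed on the normal schedule.
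5. Harvest a few wells on several days around the recommended endpoint to find the best time.
6. Count live human cells with the phenotype you intend to image, such as XCR1+CLEC9A+. CD141 alone is unreliable because monocytic cells can express it too.
7. Sort that population, so that uptake by cDC2-like or monocytic cells is not credited to cDC1s. Record the fraction you recover.
8. Calculate the input for each session as 100,000 divided by the product of gated yield per thawed progenitor and sorting recovery. Express the yield against the cells you originally thawed, so that it includes the expansion week. Add wells to reach that number.

Results with these feeder systems are mixed between laboratories, so treat the first vial as your check. If it expands and gives enough cells in your gate, run the other three the same way.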